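A component can seem dispensable when something else delivers the same outcome. In nematodes, silencing one neuron type can leave odour learning intact. Yet silencing it along with others nearly abolishes learning. The others probably cover for it, although the narrowly targeted silencing may simply be weaker.

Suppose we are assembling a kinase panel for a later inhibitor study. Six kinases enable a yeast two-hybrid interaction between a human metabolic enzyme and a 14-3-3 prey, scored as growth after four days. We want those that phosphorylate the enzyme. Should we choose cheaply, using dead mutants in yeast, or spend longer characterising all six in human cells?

The cheap option removes one ability and watches only the final outcome, so any substitute will conceal the loss. Catalysis corresponds to the silenced neuron, and growth to learning. The probable substitute lies within the same protein: 14-3-3 binds many kinases, and a dead one may still bridge prey and bait. Rejecting it could cost the panel a real regulator.

Take the longer way, because growth with a dead mutant leaves phosphorylation undetermined. Here we can measure the hidden contribution instead of subtracting components as in the worm. Co-express the bait with active kinase, dead kinase or empty vector, confirming comparable expression. Measure phosphoprotein stain per total immunoprecipitated bait, and binding to immobilized prey relative to input. Admit kinases whose active form raises both above both controls, beyond replicate variation.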